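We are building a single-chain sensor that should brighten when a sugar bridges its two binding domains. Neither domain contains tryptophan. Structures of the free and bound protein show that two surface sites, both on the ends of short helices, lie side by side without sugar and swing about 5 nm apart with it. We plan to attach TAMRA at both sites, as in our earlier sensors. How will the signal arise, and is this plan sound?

Let q0 and qs be the fractions of fluorescence quenched without ligand and at saturation. Brightness is proportional to 1 − q, so the response is (1 − qs)/(1 − q0). Extra quenching therefore helps only if binding releases it. A second dye can hurt when the dyes remain in contact in both states, as may happen on a flexible linker. Here, binding pulls the sites 5 nm apart, well beyond contact, so dye pairing should raise q0 while leaving qs low. Label both sites as planned, and titrate the sugar to measure the response.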